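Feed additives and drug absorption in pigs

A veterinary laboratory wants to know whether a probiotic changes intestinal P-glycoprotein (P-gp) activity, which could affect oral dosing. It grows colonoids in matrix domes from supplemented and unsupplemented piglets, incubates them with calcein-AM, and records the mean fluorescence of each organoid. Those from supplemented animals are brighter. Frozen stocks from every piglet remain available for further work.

These images do not establish whether efflux rose or fell. Calcein-AM fluoresces only after hydrolysis, and gut microbes can induce carboxylesterases along with P-gp. Faster hydrolysis can make a cell brighter even as its pumping increases. Moreover, an apical-in colonoid exports substrate into its own lumen, inside the measured region.

An inhibitor control may not settle the matter. With rate constants h for hydrolysis, p for pumping, and d for passive escape, a simple model makes brightness proportional to h/(h + p + d). The inhibited-to-vehicle ratio is 1 + p/(h + d), so faster hydrolysis resembles weaker pumping on both measures. Measure transport directly instead.

1. Check esterase and P-gp expression in the cultures, because tissue differences may fade with passage. Measure initial calcein-AM hydrolysis in lysates per unit protein. This detects confounding, but is not a factor by which to divide fluorescence.
2. Grow monolayers on permeable inserts, keeping each piglet separate. Stain for P-gp and an apical marker, and verify barrier integrity in both groups.
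3. Apply a substrate that needs no activation, such as digoxin. Measure transport in each direction, with and without tariquidar, which is more selective than cyclosporine A.
4. Calculate permeability as (dQ/dt)/(A × C0), where dQ/dt is the linear transport rate, A is membrane area, and C0 is initial donor concentration.
5. Divide basolateral-to-apical permeability by apical-to-basolateral permeability. Inhibition should bring this efflux ratio toward one.
6. Compare inhibitor-sensitive efflux between diets, with the piglet as the replicate. Investigate any disagreement with apical P-gp abundance before concluding.

Evidence for the esterase explanation is limited and comes from mice, so the first step tests its relevance to pigs. Until transport results are available, report only a brightness difference that cannot separate hydrolysis from efflux.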